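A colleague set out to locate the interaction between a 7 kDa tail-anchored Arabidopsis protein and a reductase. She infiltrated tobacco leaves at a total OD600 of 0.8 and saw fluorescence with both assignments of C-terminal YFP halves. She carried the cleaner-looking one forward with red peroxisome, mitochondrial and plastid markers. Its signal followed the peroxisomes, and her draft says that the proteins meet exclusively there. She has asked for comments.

The word "exclusively" is unsupported, because the second pairing never met a marker. Reciprocal pairings can both fluoresce while occupying different organelles. Either YFP fragment is larger than this protein, and here it sits beside the tail that probably directs targeting. A clean image could simply be one with a compartment missing.

The main revision is to image both pairings side by side against all three markers, with negative and single-fluorophore controls. She should score them separately across three experiments.

She should also tag the small protein's N terminus, leaving its anchor and any neighboring basic residues clear. The inoculum should drop to about 0.3 in total, with live imaging at three days, followed by a titration, since heavy expression can itself change the pattern.

If configurations disagree, she should show each, then mutate the suspected signal in the N-terminally tagged protein. Loss of the same compartment would support masking. Immunolocalization of untagged protein would provide independent confirmation. Peroxisomes may prove correct, but one configuration cannot exclude the other organelles.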